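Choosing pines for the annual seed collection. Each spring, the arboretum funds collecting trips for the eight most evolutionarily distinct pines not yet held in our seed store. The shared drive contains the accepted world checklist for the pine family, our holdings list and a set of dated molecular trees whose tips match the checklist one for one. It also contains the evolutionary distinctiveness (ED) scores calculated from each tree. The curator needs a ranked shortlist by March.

The usual approach is to sort all scores together, and its flaw appears when some were imputed for species missing from the tree. Such scores can be too high or too low, depending on the method. Our trees contain every accepted species, so nothing was imputed and ordinary sorting is correct.

1. Take each species' median ED across the trees, because this keeps one unusual tree from deciding the order.
2. Sort the whole family from highest to lowest. All scores come from the same calculation, so none needs separate treatment.
3. Remove species already in the store from the ranked list. Do not prune them from the trees, because that would raise their relatives' scores.
4. Send the first eight to the curator, noting how often each makes the shortlist across trees, so that close calls are visible.
5. Record the checklist version, so that later additions are noticed. Labs report mixed results on imputation, so check any future borrowed score by recalculating on trees that include the new species.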